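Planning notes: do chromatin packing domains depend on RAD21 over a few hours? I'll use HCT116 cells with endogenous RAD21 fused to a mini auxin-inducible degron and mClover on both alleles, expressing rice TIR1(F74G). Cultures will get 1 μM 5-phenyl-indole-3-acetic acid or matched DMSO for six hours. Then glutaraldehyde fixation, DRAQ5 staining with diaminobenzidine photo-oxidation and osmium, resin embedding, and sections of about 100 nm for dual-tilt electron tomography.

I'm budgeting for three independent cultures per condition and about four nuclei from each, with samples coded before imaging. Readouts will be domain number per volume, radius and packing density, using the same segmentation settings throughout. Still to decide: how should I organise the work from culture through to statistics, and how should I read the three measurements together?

Let's ask what separates our two arms besides the intended RAD21 loss. First, could some treated cells retain it? With twelve nuclei per arm, several would have to escape to hide a substantial effect. But both alleles are tagged, and TIR1(F74G) with this ligand normally clears most target within about an hour, with little basal degradation. At six hours, escapers should be rare, and mClover lets us confirm that cheaply.

Second, cells lacking cohesin can stall in mitosis, so the interphase populations may drift apart, with fewer early G1 cells after treatment. Six hours covers only part of a cycle, so we expect a modest shift, relevant mainly to very small effects. We can choose interphase nuclei of comparable size and sample similar regions.

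Third, do measurement errors cancel? A 100 nm section clips larger domains more, and fixed segmentation settings respond to staining strength. With matched thickness and paired staining, these should affect absolute values much more than the direction of a clear difference.

So we can go ahead. We split each of three independent cultures into ligand and DMSO arms, check mClover loss in sister dishes before glutaraldehyde adds autofluorescence, and process each pair together with identical photo-oxidation. We code, image and segment, using measured section volume and one rule for edge domains. We then summarise domains per nucleus and nuclei per culture, reporting the three paired differences with confidence intervals, so n is three.

Reading the measurements together, fewer domains with unchanged radius and density suggests that a subset needs RAD21. Fewer but larger domains could mean merging or selective loss of small ones, which size distributions per volume help distinguish. Similar numbers with larger radii and lower density suggests loosening. Little change in all three, with depletion confirmed, means domains largely persist without RAD21 for six hours, within the limits of our intervals.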